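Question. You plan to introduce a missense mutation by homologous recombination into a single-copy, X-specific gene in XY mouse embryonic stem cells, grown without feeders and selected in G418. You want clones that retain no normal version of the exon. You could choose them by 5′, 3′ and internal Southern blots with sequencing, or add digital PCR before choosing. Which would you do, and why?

Model answer. The blots and sequencing all examine one locality, and checks with a common dependency can mislead in unison. Different tree-building methods, for example, can agree on the wrong bacterial genus when fed one faulty alignment.

In an autosomal knock-in, the corresponding danger is a long tandem duplication that preserves a normal copy beside the mutant one. It escapes notice because the untargeted chromosome is expected to supply a normal band and base anyway.

These cells have one X and no second source of that sequence. A retained normal copy would show plainly as a normal band and a mixed peak. I would therefore use the blots and sequencing alone, and take clones showing only the targeted fragments and only the mutant base.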